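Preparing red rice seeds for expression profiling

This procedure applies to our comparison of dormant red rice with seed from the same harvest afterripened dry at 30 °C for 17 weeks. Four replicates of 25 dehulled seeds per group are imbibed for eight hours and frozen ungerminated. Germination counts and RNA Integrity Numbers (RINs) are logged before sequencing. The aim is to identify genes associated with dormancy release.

1. Secure the facility's acceptance of RINs near 6, with one suitable library method for both groups. Afterripened seeds can score about two units below dormant seeds despite germinating fully, so requiring 7 could exclude them all.
2. Pilot both groups together, because the gap may vary with genotype and storage conditions.
3. Keep consistently lower replicates near 6 if dormant controls reach 8 to 9. Neither re-extraction nor slightly longer imbibition is likely to undo this treatment effect.
4. Do not automatically adjust expression for RIN. It follows dormancy status, so adjustment can discard real signal.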